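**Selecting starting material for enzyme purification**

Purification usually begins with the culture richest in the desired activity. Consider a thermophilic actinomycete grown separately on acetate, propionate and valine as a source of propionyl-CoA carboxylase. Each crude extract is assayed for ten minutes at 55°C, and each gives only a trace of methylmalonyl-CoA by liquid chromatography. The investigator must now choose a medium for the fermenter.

These peaks cannot yet rank the media, because hot extracts can hydrolyze the product without metabolizing it further. With steady production, the surviving fraction is (1 − exp(−kt))/(kt), so a one-minute half-life leaves about one seventh after ten minutes. First seek the product's own acid. Supply [¹³C]bicarbonate and measure ATP- and propionyl-CoA-dependent [¹³C]methylmalonate formation by GC-MS after MTBSTFA derivatization, correcting m/z 290 for natural isotopes. Estimate k in each extract as 0.693 divided by the half-life of added thioester. Rank the cultures only after calibrating recovery and counting surviving thioester and downstream products.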